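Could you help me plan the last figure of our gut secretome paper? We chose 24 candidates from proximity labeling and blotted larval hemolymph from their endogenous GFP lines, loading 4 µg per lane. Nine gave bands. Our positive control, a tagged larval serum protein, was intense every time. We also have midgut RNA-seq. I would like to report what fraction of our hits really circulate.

Your only positive control is among the most abundant proteins in larval hemolymph. It would show up on a blot that missed every scarce protein. Background, tag cleavage and disturbed secretion can hide half or more of genuine circulating proteins, so nine of 24 may undersell your list.

1. Obtain at least five independently established hemolymph proteins with similar endogenous tags, covering your candidates' abundance, size and processing.
2. Load the same 4 µg, adding untagged and intracellular GFP lines. For every line, count only reproducible, correctly sized bands above background and leakage.
3. Calculate sensitivity as s = controls detected/controls tested, keeping the blanks in the denominator. Report it with a 95% Wilson interval, which will be wide. Troubleshoot if nothing appears.
4. Plot your nine beside 24 × s, the yield expected from a perfect list. Agreement is compatible with good hits, though it confirms none of the other fifteen. A large shortfall suggests false hits or easier controls.

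Don't reject highly transcribed candidates for giving blanks. Evidence on whether RNA predicts detection is thin, so compare your detected and undetected lines with a Mann–Whitney test.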